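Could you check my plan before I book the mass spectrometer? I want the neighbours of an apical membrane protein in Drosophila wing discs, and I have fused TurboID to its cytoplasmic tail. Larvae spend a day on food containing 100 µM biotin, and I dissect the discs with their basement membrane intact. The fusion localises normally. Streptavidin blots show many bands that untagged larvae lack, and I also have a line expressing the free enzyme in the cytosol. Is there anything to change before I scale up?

Keep your labelling conditions and go ahead with a normal streptavidin enrichment.

An apical bait in an epithelium would need extra work if the tag were HRP or APEX2. Those peroxidases make radicals, and a minute with 500 µM substrate can put the strongest signal on basement membrane several micrometres away, despite clean negative controls. One then lowers the substrate or shortens the reaction until the imaged biotin matches the bait. Your tag is TurboID, a ligase that activates biotin with ATP and transfers it to nearby lysines. It makes no radicals, so that problem gives you no reason to run a dilution series.

Proceed as follows.

1. Raise the bait line, the cytosolic enzyme line and untagged larvae on the same batch of food, with equal feeding times and temperatures.
2. Stain a few discs for the enzyme and for biotin, as you would for any new construct, to confirm that both tagged lines are active in the same cells.
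3. Collect at least three independent pools per genotype. Dissect in cold buffer, rinse well and freeze promptly.
4. Lyse in a strong detergent buffer and clear the lysates. Remove residual free biotin if necessary, because it competes for the beads.
5. Bind equal amounts of protein to streptavidin beads, wash stringently and digest with trypsin. Process all genotypes together.
6. For each protein, subtract the mean log2 intensity in each control from the mean log2 intensity in the bait samples. Test these differences with correction for multiple comparisons.
7. Keep proteins enriched over both controls, and check the leading candidates by staining.

Give the cytosolic comparison the most attention. Untagged discs account for naturally biotinylated proteins and bead binders, but the free enzyme shows which proteins would be labelled merely because they share the cytoplasm with your bait.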